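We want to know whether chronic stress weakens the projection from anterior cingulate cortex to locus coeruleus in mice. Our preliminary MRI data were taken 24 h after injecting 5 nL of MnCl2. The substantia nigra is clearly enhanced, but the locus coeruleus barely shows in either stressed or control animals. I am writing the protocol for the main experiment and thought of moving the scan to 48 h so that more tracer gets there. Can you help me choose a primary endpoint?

Move the primary endpoint earlier, provisionally to 6 h. Your faint signal may be what remains after clearance, and waiting longer could hide a real group difference.

First, estimate arrival. An 8 mm route at roughly 5 mm/h takes less than two hours. The injection site is nearly depleted by 24 h, so a direct target can be fading by then, however distant or sparsely innervated it is. Your bright nigra does not mark an advancing front. Like the pallidum, it tends to keep gaining, possibly because the heavily loaded striatum continues to supply it.

Next, pilot both groups with extra scans around 6 h. The expected pattern has a narrow evidence base in male mice, two delayed scans cannot locate a peak, and any impairment of transport could shift the timing.

For the main experiment, proceed as follows.

1. Image each mouse before injection and at 30 min, 6 h and 24 h, adjusting for the pilot.
2. Find the dark core at 30 min, because sites a millimeter apart can label different targets. Verify that the source fades similarly in both groups.
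3. Align and intensity-normalize the scans. Draw regions about 0.3 mm wide on both sides, including the pallidum and nigra for comparison.
4. Compute 100 × (S(t)/S(30 min) − 1), where S is mean intensity, to discount early diffusion.
5. Examine the fourth ventricle and adjacent tissue for spillover before crediting axons.
6. Fit group, time and their interaction, with animal as a random effect. Make the early locus coeruleus group contrast primary, and also compare 6 h with 24 h.
7. Keep extent, the fraction of a structure's voxels that are significant, as a separate outcome, since it can hold steady while intensity drops.

Lower early enhancement would be consistent with reduced delivery. Confirm it anatomically before claiming fewer axons, and do not infer synapse number from timing.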